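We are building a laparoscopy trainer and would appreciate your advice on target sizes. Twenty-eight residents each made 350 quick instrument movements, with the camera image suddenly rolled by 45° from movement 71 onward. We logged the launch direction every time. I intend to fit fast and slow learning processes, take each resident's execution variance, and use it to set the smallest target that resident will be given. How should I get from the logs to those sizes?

Launch directions scatter through both planning and execution, and after the roll, planning noise probably swells with the fast learning state x_f. Treating it as constant would inflate execution variance and make your targets too generous.

Fit fast planning variance as s² + κ²x_f², with s² and κ free. Because support is preliminary, fit constant noise and error-dependent execution noise too. Compare data with each model's simulations using group-averaged lag-one autocovariance, computed in 21-trial windows after subtracting noise-free trajectories. Planning noise pushes it up and execution noise pulls it down, which is more revealing than AIC. Scale targets to the supported model's execution standard deviation.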